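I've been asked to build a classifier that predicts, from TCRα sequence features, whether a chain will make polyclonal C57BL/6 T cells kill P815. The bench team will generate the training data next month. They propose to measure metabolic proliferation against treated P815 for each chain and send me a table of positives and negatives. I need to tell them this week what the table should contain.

My classifier will learn whatever the negative class really means. In this system, about half of the chains that confer killing fail the metabolic assay against tumor. The proposed table would teach the model that those killers are inactive, and cross-validation against the same table would never expose the error.

Those chains do pass against splenocytes with P815's haplotype, so I need a parallel screen with mitomycin-treated H-2d splenocytes. I also need the tumor wells, since splenocytes alone can miss a killer.

I'll request separate columns for the two assays. A pass means significantly exceeding the chain's own background and the allogeneic responses of untransduced and vector-only cells. Anything passing either goes into a 24-hour killing assay, and I'll count it as a killer if it beats both controls on P815 and spares a syngeneic tumor.

Chains failing both screens could still kill, so they stay out of training unless someone tests them directly. I'll ask for both stimulators today and take my training classes only from measured killing.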